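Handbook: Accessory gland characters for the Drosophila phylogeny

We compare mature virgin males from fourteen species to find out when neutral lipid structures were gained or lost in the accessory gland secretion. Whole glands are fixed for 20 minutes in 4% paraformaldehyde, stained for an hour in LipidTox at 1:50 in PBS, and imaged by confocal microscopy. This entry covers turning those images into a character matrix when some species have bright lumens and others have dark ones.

Most people would first confirm a dark species by staining more males. However, a fixed gland wall can exclude dye in one species while admitting it in relatives, so every replicate may repeat the same false negative.

1. Enter each faint or dark species as unknown, because a false absence can become a spurious evolutionary loss. Clear positives need nothing further.
2. Inspect the lumen by bright-field and differential interference contrast (DIC), preferably in living glands. Packed, unstained globules suggest poor access, although DIC cannot identify lipid.
3. **Puncture further glands and restain.** This is the deciding step, because dye now touches the secretion. Confirm in transmitted light that contents remain, and image near the hole. Do not substitute detergents or solvents, which can extract lipid.
4. Puncture a positive species alongside to show that the structures survive handling.
5. Repeat with LysoTracker Deep Red, 1:100 for an hour, to catch dye-specific failure. It labels these structures but is not lipid-specific.
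6. Enter present if luminal structures take up LipidTox. Enter absent, meaning no detectable neutral lipid structures, only if exposed contents are negative with both dyes and DIC shows nothing comparable. Conflicts stay unknown.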